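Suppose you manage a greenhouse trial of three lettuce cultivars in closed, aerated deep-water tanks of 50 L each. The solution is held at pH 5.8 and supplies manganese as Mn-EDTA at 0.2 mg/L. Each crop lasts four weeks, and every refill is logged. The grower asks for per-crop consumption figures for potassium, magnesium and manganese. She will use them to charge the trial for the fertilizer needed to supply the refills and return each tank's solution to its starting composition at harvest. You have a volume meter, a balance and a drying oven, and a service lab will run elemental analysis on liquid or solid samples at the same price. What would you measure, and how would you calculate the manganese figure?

The grower is charging for fertilizer that goes into refills and restores each tank at harvest. That makes the relevant quantity whatever leaves the solution. Drying and analyzing the lettuce would give me plant uptake, but manganese deposited on tank walls has to be replaced too, so a solution balance fits her purpose better.

Can I resolve the change at such a low concentration? Fifty liters at 0.2 mg/L hold 10 mg. If a tank produces, say, 40 g of dry lettuce at 75 mg/kg, it removes 3 mg, equivalent to 0.06 mg/L. Routine elemental analysis should see that comfortably. With ten times the volume or concentration, or a crop lasting only days, depletion could vanish into analytical error. With far less manganese, the tank would run out and consumption would simply equal supply. I expect these tanks to sit between those extremes.

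Aeration might oxidize some manganese, although pH 5.8 makes that slow, and anything that settles out properly belongs on the bill. Chelation shouldn't hide manganese from elemental analysis. Transpiration could keep concentrations steady despite substantial removal, but measuring volumes accounts for that.

For each tank, manganese consumed is starting concentration times starting volume, plus the manganese in all logged refills, minus harvest concentration times harvest volume. For illustration, 10 mg initially, plus 20 L of refill at 0.2 mg/L, minus 45 L remaining at 0.18 mg/L, gives 5.9 mg. Dividing by the product's manganese mass fraction converts that into fertilizer to charge.

I would meter the volumes, send starting, refill and harvest solutions to the lab, and use this same balance for potassium, magnesium and manganese, leaving the oven unused. I would mix each tank and sample it before any final top-up, and confirm that the lab can quantify manganese to about 0.01 mg/L or better. I am confident this measures what she is paying for, closely enough for billing.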